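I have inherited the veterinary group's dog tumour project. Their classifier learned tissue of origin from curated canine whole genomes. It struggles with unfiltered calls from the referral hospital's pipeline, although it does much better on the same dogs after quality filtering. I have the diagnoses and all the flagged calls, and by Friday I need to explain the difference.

One false substitution recurring in one context could explain most of this, because it would push every dog's prediction the same way. I'll test that before blaming general noise.

I'll rank trinucleotide classes by their excess in failed calls over passing and training calls, matching tumour types, then inspect the leaders for repeats. With the model fixed, I'll delete each suspect's failed calls separately and calculate what fraction of the accuracy gap closes. I can't assume human experience transfers, so the winner must hold up in reserved dogs. Clinical predictions still get every filter.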